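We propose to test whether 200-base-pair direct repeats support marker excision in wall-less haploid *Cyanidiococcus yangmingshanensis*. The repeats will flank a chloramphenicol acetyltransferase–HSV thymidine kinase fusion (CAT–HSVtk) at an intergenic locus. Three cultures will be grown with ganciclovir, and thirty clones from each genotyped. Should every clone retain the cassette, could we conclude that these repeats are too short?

Review: No. The inference treats failure to recover a rare event as evidence that it doesn't occur, while relying on a selection established in other hosts. Selections don't always carry over between genera, and without effective killing, a small sample mostly contains unchanged cells.

Ganciclovir works in *Galdieria* but, for no established reason, scarcely restrains CAT–HSVtk *Cyanidiococcus*. Ninety cassette-positive clones would be unsurprising even with adequate repeats, and you might reject a sound design.

Please specify 10 µg/mL 5-fluoro-2′-deoxyuridine in chloramphenicol-free acidic medium. Include marked and wild-type cultures, each with and without drug, and require that by day 7 most treated marked cells are dead while wild type survives. Incubate through the expected outgrowth at about day 21, then genotype with flanking and cassette-specific primers. Only with that killing demonstrated would a lack of excised clones begin to count against the repeats.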